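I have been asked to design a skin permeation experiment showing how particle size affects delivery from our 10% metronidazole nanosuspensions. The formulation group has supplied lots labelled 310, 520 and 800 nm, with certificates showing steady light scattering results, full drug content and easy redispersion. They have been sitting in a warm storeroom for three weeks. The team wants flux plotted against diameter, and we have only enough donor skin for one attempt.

My whole horizontal axis assumes that those labels describe what lands on the skin. Nothing on the certificates rules out micron-sized needles, which can settle out of a sizing sample while still counting towards assay. With a drug this soluble, I distrust the 310 nm lot most, since smaller particles dissolve more readily and warmth hastens regrowth. I could end up attributing the behaviour of coarse crystals to my finest grade.

So microscopy comes before thawing any skin. I will redisperse each lot and examine it neat, on slides kept wet, at 200× and 500×, photographing equal numbers of fields. Needles longer than 2 µm exclude it.

These lots are already aged, so I also want fresh replacements. I will log any that fail immediately, seal the others for ten days at room temperature and 40 °C, and inspect again. Sizing will use drug-saturated diluent filtered at 0.1 µm.

Only needle-free lots go on the plot, after confirmation in repeat preparations and the dosing vehicle. If that costs me the smallest size, I will request gentler milling with more polymer and accept a narrower range.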